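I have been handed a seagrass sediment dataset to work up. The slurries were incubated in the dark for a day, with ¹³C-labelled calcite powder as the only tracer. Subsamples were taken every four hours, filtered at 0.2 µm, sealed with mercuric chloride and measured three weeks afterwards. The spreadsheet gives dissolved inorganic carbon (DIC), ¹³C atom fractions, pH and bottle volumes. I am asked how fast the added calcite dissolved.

Three weeks in mercury makes me pause. With labelled sugar, surviving cells could make ¹³CO₂ in the vials, and I would want frozen partners to check substrate loss. But this tracer is calcite, so there is no labelled organic substrate to respire, and filtration removed the powder. Respiring native organic matter would add carbon at about natural abundance, leaving excess ¹³C essentially unchanged.

I will proceed normally, multiplying DIC by the atom fraction above background, correcting for withdrawals and headspace, and fitting against time. Dividing by the calcite's excess ¹³C atom fraction gives its dissolution rate.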